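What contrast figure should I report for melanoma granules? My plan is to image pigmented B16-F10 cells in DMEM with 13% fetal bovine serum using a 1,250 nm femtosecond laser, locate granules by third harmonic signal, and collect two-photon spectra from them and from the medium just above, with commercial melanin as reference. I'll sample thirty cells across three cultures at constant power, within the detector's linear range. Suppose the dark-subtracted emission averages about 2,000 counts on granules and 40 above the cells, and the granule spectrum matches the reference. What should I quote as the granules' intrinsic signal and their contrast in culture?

Serum contains fluorescent compounds, so the medium could contribute to the granule reading, but your measurement above the cells already sizes that contribution. It is 40 counts out of 2,000, or 2%, including any other background there. Two-photon excitation is confined to the focal volume, so medium elsewhere in the beam adds essentially nothing, and a focus on a granule contains less medium than a focus above the cell. The match to reference melanin also supports the assignment. Quote an intrinsic signal of about 1,960 counts at your settings and a granule-to-medium contrast of about 50:1 (49:1 after background subtraction), with the spread across the three cultures.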